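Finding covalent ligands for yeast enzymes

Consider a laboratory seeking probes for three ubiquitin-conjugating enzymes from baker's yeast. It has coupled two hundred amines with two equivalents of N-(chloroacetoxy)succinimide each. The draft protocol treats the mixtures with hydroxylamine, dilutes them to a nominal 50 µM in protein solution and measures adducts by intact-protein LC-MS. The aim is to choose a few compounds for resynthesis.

Quenching prevents leftover ester from acylating protein, but the hydroxylamine travels into the assay and can make a target's signal disappear. Close homologues can differ, and neither the mechanism nor a safe concentration is established. The decision must therefore be made protein by protein.

Before screening, expose each enzyme to four treatments under full assay conditions: DMSO, hydroxylamine alone, a quenched amine-free reaction and an unquenched one. Compare absolute signal as well as masses. If the signal survives, quench a library aliquot just before use at the tested concentration.

If hydroxylamine weakens the signal, omit it, provided the unquenched blank shows mostly unmodified protein. Residual ester is at most the fragment concentration × (ester equivalents − fractional conversion), here 50–100 µM. Reagent-only wells reveal its actual effect as steps of about 76 Da. Heavy background calls for less ester or purification.

Select compounds whose expected single adduct exceeds that of the purified parent at equal concentration, excluding any that label repeatedly. Confirm them after purification. Percentages from quenched and unquenched screens cannot establish selectivity.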